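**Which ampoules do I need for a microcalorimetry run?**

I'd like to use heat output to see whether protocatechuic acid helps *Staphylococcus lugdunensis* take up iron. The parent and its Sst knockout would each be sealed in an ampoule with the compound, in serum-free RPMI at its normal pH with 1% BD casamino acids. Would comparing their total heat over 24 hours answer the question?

**Best answer:** Heat accumulates as cells grow, and here the parent grows without your compound because Sst already supplies it with iron. The knockout often fails, so their traces can differ regardless of protocatechuic acid.

Add 0.05% heat-inactivated horse serum, and include no-ligand, excess-FeCl₃ and 50 µM norepinephrine ampoules for each strain. Adjust the serum until neither grows unaided, both grow with iron, and norepinephrine rescues just the parent. Subtract each strain's no-ligand heat from its heat with your compound, and credit Sst if only the parent gains.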